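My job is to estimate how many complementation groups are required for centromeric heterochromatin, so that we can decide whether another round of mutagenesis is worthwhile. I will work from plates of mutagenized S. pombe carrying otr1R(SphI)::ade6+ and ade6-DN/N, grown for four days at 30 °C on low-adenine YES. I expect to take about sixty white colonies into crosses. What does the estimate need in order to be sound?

I can only count groups that I collect. With this ade6 deletion, complete heterochromatin loss looks pink, darker than with a missense allele, so a whites-only collection would omit the classic genes. Whiter does not mean more loss.

Labs get differing results, so I will first plate an allele-matched clr4∆ beside the parent and a native ade6+ strain. Unless it is clearly pinker than the ade6+ strain, all pale colonies qualify. My crosses will use isolates that match this control and pass reporter RT-qPCR, with any whiter ones saved and tallied separately.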